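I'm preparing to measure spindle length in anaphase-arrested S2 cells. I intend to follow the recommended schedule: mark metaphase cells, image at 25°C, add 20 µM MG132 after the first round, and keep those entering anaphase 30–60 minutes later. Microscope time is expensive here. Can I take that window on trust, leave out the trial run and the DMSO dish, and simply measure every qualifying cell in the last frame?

You have the right starting procedure, but check it on your setup. S2 cells entering anaphase in that window do arrest for hours, whereas dosing at onset lets them exit. Even so, the schedule is a first thing to try, and your own drug stock and conditions still have to deliver it.

The check can share your first booking. Follow the procedure unchanged, marking generously because some cells will stall in metaphase. Keep the DMSO dish, which tells you when exit normally happens. Then plot the fate of every marked cell, including those outside the window, against minutes from addition to anaphase onset.

Normal exits at short lead times followed by anaphase arrests at longer ones give you your working window. If all you get is metaphase arrest, try dosing individual cells at onset. If nothing arrests, examine the stock and concentration.

Drop the last-frame shortcut too. Arrested cells often revert to a metaphase-like state, so you could measure the wrong kind of spindle. Score complete movies, and take lengths while chromatids are separated and condensed.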